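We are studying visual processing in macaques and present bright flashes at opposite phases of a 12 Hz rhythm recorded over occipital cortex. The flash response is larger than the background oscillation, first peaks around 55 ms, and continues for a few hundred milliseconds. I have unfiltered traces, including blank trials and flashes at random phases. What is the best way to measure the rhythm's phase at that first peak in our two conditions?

End every analysis window at 55 ms. Compute its FFT, drop negative frequencies, double positive ones, apply a causal 9–15 Hz filter's complex response, and read the inverse transform's last angle. Assess triggering separately, with windows ending at flash onset.

Zero-phase filtering admits later flash activity, which can make accurately opposed conditions look almost identical by 55 ms. This is unconfirmed for your preparation, so add the mean random-phase response to blanks and compare both methods. Causal phases should stay roughly opposite, although their lag prevents them from ruling out a reset.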